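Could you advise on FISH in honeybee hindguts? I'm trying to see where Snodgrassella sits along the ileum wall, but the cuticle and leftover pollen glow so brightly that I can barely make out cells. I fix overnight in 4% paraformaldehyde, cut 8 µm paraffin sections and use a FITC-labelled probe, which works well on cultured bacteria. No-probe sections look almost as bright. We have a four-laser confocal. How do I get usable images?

Switch to the same probe labelled with Cy5 or Alexa Fluor 647. Your bright no-probe sections point to autofluorescence, which in cuticle and pollen is strong in green and usually much weaker in far red.

1. Before ordering, image a no-probe section with all four lasers to confirm that far red is darkest.
2. Excite at 633 or 640 nm and collect around 660 to 710 nm. Keep the green channel to outline the cuticle, against which Snodgrassella should form a layer on the luminal side, and add DAPI.
3. Try your existing blocks first, with your current hybridization conditions. For new guts, fix for about four hours at 4 C, since long aldehyde fixation adds background. Carnoy's is a good alternative.
4. Cut away the pollen-filled rectum before embedding. If pollen still interferes, give colonized bees only sucrose for a few days, bearing in mind that diet can alter bacterial abundance.

Run probe, no-probe and nonsense-probe sections at identical settings, plus far-red EUB338 as a positive control. If EUB338 is also faint, dewax in fresh xylene and try 1 to 10 µg/ml proteinase K for ten minutes at 37 C.

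Should background still dominate, use spectral unmixing if your confocal supports it, or amplify the signal with HCR-FISH.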